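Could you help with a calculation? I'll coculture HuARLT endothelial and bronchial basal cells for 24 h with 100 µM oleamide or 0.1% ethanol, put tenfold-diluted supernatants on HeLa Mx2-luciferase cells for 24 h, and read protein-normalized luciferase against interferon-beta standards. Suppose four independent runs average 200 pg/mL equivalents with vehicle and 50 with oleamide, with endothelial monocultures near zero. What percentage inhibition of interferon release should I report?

Let's follow the interferon from the cells to the number. It starts in the coculture, where oleamide could reduce release per cell or simply leave fewer living cells. For cell loss alone to explain the result, we would need to lose roughly three quarters of the producers. Oleamide is commonly used around this concentration to block gap junctions, and damage on that scale is unlikely and would be obvious when we looked at the wells.

Next we collect the supernatant, leaving behind interferon that cells have bound or consumed. We therefore measure net accumulation over 24 hours, with the same handling in both arms. The tenfold dilution cancels in our ratio. If your figures are already corrected for it, the reporters see 20 and 5 pg/mL, which we read off the standard curve.

Oleamide travels along too, so could it suppress the reporter? We carry over at most 10 µM, and probably less as free compound after uptake, hydrolysis and binding to protein and plastic. To create the whole effect, that residue would have to make interferon look fourfold less potent. But interferon signals through its receptor and JAK-STAT without needing gap junctions, and HeLa cells are poorly coupled anyway. Protein normalization also allows for modest differences in reporter cell number. Spiking a standard with 10 µM oleamide would test this directly, but we have little reason to expect substantial interference.

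Finally, we convert light to interferon-beta equivalents. The standard curve already accounts for reporter background and curvature, and the endothelial monocultures give us essentially nothing to subtract.

So we calculate 100 × (1 − 50/200) = 75%. Report 75% inhibition of interferon release relative to vehicle, measured as bioactivity in interferon-beta equivalents at 24 hours.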